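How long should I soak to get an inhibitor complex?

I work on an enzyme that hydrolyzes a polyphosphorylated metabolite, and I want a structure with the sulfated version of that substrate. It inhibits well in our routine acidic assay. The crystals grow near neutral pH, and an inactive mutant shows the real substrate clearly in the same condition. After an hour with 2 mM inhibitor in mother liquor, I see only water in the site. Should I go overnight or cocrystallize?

Your evidence for inhibition comes from acid, while your soak is nearly neutral. A charged mimic can lose about a hundredfold in potency over two or three pH units, and extra time cannot repair weak affinity. The mutant complex is no guarantee, possibly because phosphates can accept protons near carboxylates while sulfate esters stay ionized.

First measure IC50 at fixed substrate concentration, from the growth pH to well below the activity optimum. For competitive inhibition, compare Ki = IC50/(1 + [S]/Km), using Km at each pH.

Keep growing crystals as before, but transfer them to the most inhibitory pH they survive. Make the soak fresh, with precipitant, around 0.5 M buffer and inhibitor near its solubility limit, and check the final pH. Start with 10–25 minutes. Keep that pH, buffer and inhibitor concentration in the cryoprotectant. If diffraction deteriorates, shorten the soak or lower the pH in stages. Then look for the whole ligand in an omit map.

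The evidence for this approach is narrow, so let your own inhibition curves decide whether to move.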